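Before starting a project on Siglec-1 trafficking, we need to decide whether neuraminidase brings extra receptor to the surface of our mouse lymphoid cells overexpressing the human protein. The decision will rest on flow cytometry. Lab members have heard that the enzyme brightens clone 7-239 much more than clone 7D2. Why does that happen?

1. Allow for easier antibody binding. Surface sialic acids hinder 7-239 on these cells, in all likelihood by engaging the ligand site and covering the epitope. Neuraminidase removes them, so brightness can increase without new receptor.
2. Stain enzyme-treated and buffer-treated cells with each clone separately, to avoid interference.
3. Estimate abundance from 7D2, because it shifts less. Its slight gain may represent either additional receptor or improved access.
4. Do not launch the trafficking project on a 7-239 increase alone.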